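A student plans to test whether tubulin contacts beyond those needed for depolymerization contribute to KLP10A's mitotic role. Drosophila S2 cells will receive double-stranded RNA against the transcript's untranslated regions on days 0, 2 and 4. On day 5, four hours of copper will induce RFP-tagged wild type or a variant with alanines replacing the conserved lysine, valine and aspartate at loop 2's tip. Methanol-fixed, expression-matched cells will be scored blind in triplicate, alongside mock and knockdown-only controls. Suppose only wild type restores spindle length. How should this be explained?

To reveal a role for additional tubulin contacts, the variant must lose those contacts while still depolymerizing microtubules. This one fails that requirement. The lysine, valine and aspartate at the tip of loop 2 form the kinesin-13 KVD finger, which contacts α-tubulin at the primary binding interface and helps stabilize the curved protofilaments that peel from microtubule ends. Replacing all three with alanine should severely impair depolymerization, even if the protein folds and localizes normally.

KLP10A limits spindle length through that activity, so cells expressing the variant should retain long spindles, much like the knockdown-only controls. Expression matching and blind scoring make the difference credible, but cannot separate the two functions. The student would need mutations in the secondary tubulin-binding surface, away from the KVD finger, with depolymerization confirmed in vitro and localization checked in cells. The KVD variant would then serve as an inactive control.

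The failed rescue is best explained by loss of depolymerase activity, and it leaves the role of additional contacts untested.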